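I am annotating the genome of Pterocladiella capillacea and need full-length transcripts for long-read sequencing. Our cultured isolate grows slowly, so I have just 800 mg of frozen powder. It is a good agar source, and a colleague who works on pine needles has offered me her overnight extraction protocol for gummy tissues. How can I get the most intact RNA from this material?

Use guanidine lysis and a silica column. Overnight protocols such as CTAB/LiCl pay off mainly in phenolic-rich material, including brown seaweeds. In agar-producing reds, the extended handling sacrifices RNA, and a quick column prep should give about fourfold more or better, usually with higher integrity. Vortex 150–200 mg of still-frozen powder in the guanidine buffer of an ordinary plant RNA kit, clear it by centrifugation, add ethanol, then bind, wash and elute. Few species have been tested, so confirm that 28S/18S reaches 1.0 before committing the remaining powder.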